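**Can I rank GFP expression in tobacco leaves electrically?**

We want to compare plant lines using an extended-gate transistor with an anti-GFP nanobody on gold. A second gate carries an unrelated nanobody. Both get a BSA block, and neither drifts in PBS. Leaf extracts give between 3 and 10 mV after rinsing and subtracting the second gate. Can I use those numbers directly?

**Best answer**

Not until you have watched the second gate alone in wild-type extract and across your GFP range. Passing contact with leaf proteins can change its potential despite blocking and rinsing, so your ranking could partly reflect background protein. Stability in PBS cannot exclude that.

If it responds, give all gates a night at 4 °C in 1× PBS containing 10 nM lysozyme, followed by washing and fresh baselines. Treat this as a starting recipe for plant extracts. Accept it only if the control stays within blank noise while GFP still moves the sensing gate.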